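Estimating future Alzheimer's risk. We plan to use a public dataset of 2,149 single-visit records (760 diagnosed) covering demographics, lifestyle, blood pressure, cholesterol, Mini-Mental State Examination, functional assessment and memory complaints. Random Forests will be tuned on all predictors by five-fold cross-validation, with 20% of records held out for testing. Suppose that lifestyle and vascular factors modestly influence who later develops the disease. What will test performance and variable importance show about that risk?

Let's follow one record through the pipeline and ask what each input brings along. Age, lifestyle, blood pressure and cholesterol are plausible risk factors. The Mini-Mental score, functional assessment and memory complaints, however, measure the impairment on which diagnosis rests, and we record them at the same visit as the label. To mislead us, they need only separate the groups better than the modest risk factors do, and they should do so by a wide margin.

Do our routine handling steps protect us? Tuning rewards whatever best reproduces the diagnosis, so it favours those signs. Holding out about 430 records checks for overfitting, but they contain the same shortcut. The importance calculation adds a smaller distortion, since impurity scores flatter continuous variables such as cholesterol even when they are noise. Permutation importance largely fixes that, but leaves the symptoms on top.

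Suppose we drop the clinical signs. We still have a single visit, and dementia can itself reduce activity, weight and blood pressure, which could hide or reverse a modest earlier effect. Some of our 1,389 undiagnosed people will also develop the disease later, and we cannot tell which.

We should therefore expect good test performance, well above the 65% accuracy of calling everyone unaffected, with function, cognition and memory complaints dominating importance and lifestyle and vascular factors adding little. That will show recognition of existing disease. It will not measure future risk, and low rankings will not refute the influence we assumed. We can refit without the clinical signs, expecting much weaker discrimination, and report the results as cross-sectional associations. To estimate risk, we need a cohort free of dementia at baseline, followed for new diagnoses with death treated as a competing event, in which we test what lifestyle and vascular measures add beyond age.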